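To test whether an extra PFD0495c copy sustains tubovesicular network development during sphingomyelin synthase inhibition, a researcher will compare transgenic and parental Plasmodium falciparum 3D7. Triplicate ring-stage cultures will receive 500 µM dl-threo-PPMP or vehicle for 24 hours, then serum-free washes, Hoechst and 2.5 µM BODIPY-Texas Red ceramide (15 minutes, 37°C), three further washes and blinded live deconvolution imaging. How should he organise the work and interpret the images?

I first ask what ceramide imaging relies on: living parasites inside intact red cells, whose membranes the dye can outline. Would these cultures still qualify? PPMP blocks tubovesicular network development at roughly 5 µM, so 500 µM is about a hundredfold higher. It is also a lipid-like amphiphile, likely at that level to aggregate and damage membranes. After 24 hours I would expect dead or degenerating parasites in both lines, possibly with haemolysis, and one extra gene copy is unlikely to prevent that.

The stains would not reliably warn him. Hoechst labels dead parasites' DNA, and ceramide partitions into damaged membranes, so blebs could pass for a network, while equal collapse could be misread as failure to protect.

He should check whether 5 µM was intended, then titrate roughly 0.5 to 10 µM with matched vehicle, choosing a dose that suppresses parental tubules while preserving Giemsa morphology, red cell integrity and regrowth after washout. He can then score the fraction of stage-matched infected cells with tubules extending from the vacuole, comparing each line with its own vehicle control. Greater retention in viable transgenic parasites would support protection, whereas images at 500 µM would not answer his question.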